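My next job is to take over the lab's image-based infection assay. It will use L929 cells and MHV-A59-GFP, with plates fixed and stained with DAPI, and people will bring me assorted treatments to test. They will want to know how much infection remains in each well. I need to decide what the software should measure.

I'll detect syncytia from DAPI alone, as unusually tight groups of nuclei exceeding 40 μm across. Some aren't green, perhaps because dying cells lose GFP, so green-only scoring misses them. I'll fix near peak GFP, roughly 20–24 hours at an MOI of 0.1. Since the dark ones have only been noticed, never tallied, I'll count them in infected and equally dense uninfected wells. If they're frequent and specific to infection, the syncytium count stays beside GFP area and cell number. If they're rare, I'll use GFP and nuclear counts.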